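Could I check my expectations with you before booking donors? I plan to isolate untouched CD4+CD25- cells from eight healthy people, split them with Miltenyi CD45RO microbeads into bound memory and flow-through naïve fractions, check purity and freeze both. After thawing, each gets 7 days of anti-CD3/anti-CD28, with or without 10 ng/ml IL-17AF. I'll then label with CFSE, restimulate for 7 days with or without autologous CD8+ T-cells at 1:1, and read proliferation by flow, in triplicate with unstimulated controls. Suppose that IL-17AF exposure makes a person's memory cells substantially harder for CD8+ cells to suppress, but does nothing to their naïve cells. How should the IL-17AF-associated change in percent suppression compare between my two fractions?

You should see a clear fall in percent suppression with IL-17AF in the memory fraction and little or no change in the naïve fraction.

The one asymmetry that gives me pause is that only the memory cells carry beads. Could that create or hide the difference? These particles are tiny, roughly 50 nm, and biodegradable, and the cells go through freezing, thawing and a week of division before the suppression assay starts. Any nudge from CD45RO binding should be slight beside anti-CD3/anti-CD28. More importantly, treated and untreated memory cells carry the same beads, so a general effect drops out of that comparison. The beads would have to specifically and lastingly alter IL-17 responsiveness, and I see no good reason to expect that.

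So I'd calculate suppression against each condition's own CD4-only proliferation, average the triplicates, and subtract untreated from treated. Then compare those changes between fractions, paired across your eight donors. The memory change should be distinctly negative, with the naïve values scattered around zero. Go ahead and book them.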